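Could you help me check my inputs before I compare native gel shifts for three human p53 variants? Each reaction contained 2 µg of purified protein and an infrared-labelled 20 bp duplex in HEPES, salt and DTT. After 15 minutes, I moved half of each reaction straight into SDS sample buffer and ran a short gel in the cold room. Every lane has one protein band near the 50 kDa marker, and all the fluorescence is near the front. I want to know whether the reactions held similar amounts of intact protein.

You can read this as an ordinary denaturing gel and measure the monomer bands.

DNA position needs more thought when a binding reaction has been fixed. After mild glutaraldehyde treatment, a short duplex can stay with p53 through cold SDS-PAGE and label the tetramer and higher bands. Your samples went directly from binding buffer into SDS, so nothing held the complexes together. The subunits separated and the probe ran ahead, as expected for strong and weak binders alike.

1. Image the protein stain at an exposure that leaves no band saturated.
2. Confirm that each variant runs at the full-length position, and inspect the lane below it for fragments. A single band near 50 kDa is consistent with intact p53, although a very small truncation could escape notice.
3. Draw equal boxes around the monomer bands, integrate their intensities, and subtract the background from a nearby empty area.
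4. Choose one variant as the reference. Calculate relative input = corrected variant intensity / corrected reference intensity.
5. Run a twofold dilution series of the reference beside fresh aliquots of all three variants. This shows whether your loads lie within the linear range of the stain, and whether any difference survives repeat pipetting.
6. If the inputs differ reproducibly, divide each variant's stock volume by its relative input and set up the binding reactions again. Make up the difference with storage buffer so that salt stays constant.
7. Compare binding on native gels as you intended, with a probe-only lane and with unlabelled specific and nonspecific competitors.

The fluorescence at the front needs no troubleshooting and says nothing about which variant binds. If the monomer bands match, your protein inputs are comparable and you can proceed.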